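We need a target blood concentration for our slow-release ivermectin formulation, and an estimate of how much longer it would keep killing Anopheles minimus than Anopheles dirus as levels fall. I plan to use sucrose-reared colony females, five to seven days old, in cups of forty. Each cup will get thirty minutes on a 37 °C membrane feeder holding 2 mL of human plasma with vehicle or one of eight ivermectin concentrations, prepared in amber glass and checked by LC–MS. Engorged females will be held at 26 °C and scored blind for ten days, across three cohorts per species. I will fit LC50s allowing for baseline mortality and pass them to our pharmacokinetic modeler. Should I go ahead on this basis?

Baseline mortality, dosing error and scoring bias are reasonably covered by the vehicle cups, LC–MS checks and blinding, and ten days should capture most delayed deaths. Poor feeding on plasma is possible, but anophelines generally accept cell-free meals, and I am keeping only engorged females.

What troubles me is what engorgement means here. A feeder concentration stands in for a patient's concentration because the mosquito takes in and processes the meal much as she would after a bite, and that depends on red cells. Many anophelines expel fluid while feeding to concentrate the cells, and then digest a dense, protein-rich bolus. With plasma alone, the volume processed, drug retained and rate of absorption could all change. Ivermectin sits mostly in plasma, so the modeler could convert between plasma and blood concentrations, but that would not correct for altered uptake by the mosquito.

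Nor can I assume the error cancels between species, since An. minimus and An. dirus differ in size and may concentrate their meals differently. During exponential decline, the extra killing time is the log of their LC50 ratio divided by the decline rate. A twofold error in that ratio therefore shifts the answer by a whole apparent half-life, which could be weeks for a slow-release product. I am unsure of the size or direction of the bias, and three consistent cohorts would not reveal it.

Spiking also leaves out human metabolites that may add to killing. That probably makes a parent-drug target conservative, which I can accept at this stage.

I will replace the plasma with fresh heparinized whole blood at a fixed hematocrit, equilibrating each spiked batch at 37 °C and splitting it between the species. I will run the planned LC–MS on both the blood and plasma spun from it, so the modeler receives LC50s in the matrix the model uses.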